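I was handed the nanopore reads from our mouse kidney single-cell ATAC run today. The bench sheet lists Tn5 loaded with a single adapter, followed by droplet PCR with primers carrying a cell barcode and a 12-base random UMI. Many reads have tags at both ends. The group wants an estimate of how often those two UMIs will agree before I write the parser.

A quick answer of 4^(−12), or one in 17 million, would make normal reads look like artifacts. I should expect most to agree. Each strand has complementary adapters, so it probably folds back and copies its own barcode and UMI. About 80% is my starting guess, though that rests on one platform. I'll reverse-complement one tag and compare UMI edit distances with pairs shuffled within cells, to set an error-tolerant cutoff and measure our fraction. Matched reads stay, and their copies can correct each other. Unmatched reads stay without UMI correction.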